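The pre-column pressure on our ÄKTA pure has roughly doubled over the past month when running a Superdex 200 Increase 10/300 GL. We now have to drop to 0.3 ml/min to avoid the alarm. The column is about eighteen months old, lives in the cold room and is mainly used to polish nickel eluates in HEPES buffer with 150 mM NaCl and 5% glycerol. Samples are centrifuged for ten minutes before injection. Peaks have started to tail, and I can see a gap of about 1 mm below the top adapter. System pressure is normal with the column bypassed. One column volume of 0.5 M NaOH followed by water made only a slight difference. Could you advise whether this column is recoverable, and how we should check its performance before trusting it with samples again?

It's probably recoverable. The likeliest cause is a clogged top filter, followed by protein fouling the upper bed, and the gap would explain the tailing.

I'd work in this order, checking pressure after each step to see what helped:

- Replace the top filter, then lower the adapter onto the bed without trapping air.
- Clean at room temperature and low flow with one column volume each of 0.5 M NaOH and 0.5 M acetic acid, rinsing with two volumes of water after each.
- If pressure stays high, leave it overnight in 1 mg/ml pepsin, 0.1 M acetic acid and 0.5 M NaCl, then rinse and repeat the NaOH.

To test it, equilibrate and inject 100 µl of 2% acetone, following absorbance at 280 nm. Aim for asymmetry of roughly 0.8 to 1.2 and a plate count approaching the specification of about 48,000 per metre, allowing for broadening in your tubing. Then run protein standards and compare with an old trace. Replace the column if the gap returns, pressure stays high or peaks still tail.

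Nickel eluates can keep precipitating after a spin, so pass them through a 0.22 µm filter just before injection. Cold glycerol buffer also raises pressure, so around 0.4 ml/min is sensible even on a healthy column.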